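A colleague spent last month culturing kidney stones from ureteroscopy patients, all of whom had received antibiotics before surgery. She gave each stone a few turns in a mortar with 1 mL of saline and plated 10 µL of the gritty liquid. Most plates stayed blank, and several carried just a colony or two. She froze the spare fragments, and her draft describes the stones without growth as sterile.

Those sparse plates undermine the word "sterile." A single colony represents 100 CFU/mL, so slightly poorer release would have left them blank too. Quick grinding probably leaves organisms inside coarse pieces and may overlook around one positive stone in four, although that estimate is tentative. She should bead beat the spare fragments once, for 15 seconds near 8,000 rpm, in reinforced tubes with metal beads and 1 mL of sterile buffer, then replate alongside a processing blank. So short a run seems to liberate more organisms than it destroys. Remaining negatives should read "no growth detected."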